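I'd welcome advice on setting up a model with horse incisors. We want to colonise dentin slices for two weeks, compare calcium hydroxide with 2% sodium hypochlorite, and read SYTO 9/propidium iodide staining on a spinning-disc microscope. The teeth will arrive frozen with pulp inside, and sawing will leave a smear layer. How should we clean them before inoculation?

Whatever cleaning you choose will shape a large internal surface that later sits in your stain. Such surfaces can hold a surprising amount of dissolved material through many feeble attractions. In drug release testing, a nylon membrane meant only to separate two chambers can retain drug, possibly by associating with its lipid carriers, and make a formulation appear slow.

Dentin is your membrane and dye is your drug. Because you image the solid itself, retention would add signal, and extra red would suggest deaths that never occurred.

The usual pulp solvent is the particular hazard. Hypochlorite can leave bacteria-free root dentin staining red, more so with EDTA, probably because the eroded matrix takes up dye. The colour diminishes inward like a killing front. Evidence is limited, and for horse teeth this remains a suspicion.

Remove pulp mechanically under saline, with no bleach soak. Clear the smear layer using sonically activated 17% EDTA for the minimum effective time, then rinse in ultrapure water. Your hypochlorite treatment may still inflate red/total, so run uninfected slices through both complete treatments and image them at matched depths and settings. If you cannot tell their staining from bacteria, decide between the treatments by culture.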